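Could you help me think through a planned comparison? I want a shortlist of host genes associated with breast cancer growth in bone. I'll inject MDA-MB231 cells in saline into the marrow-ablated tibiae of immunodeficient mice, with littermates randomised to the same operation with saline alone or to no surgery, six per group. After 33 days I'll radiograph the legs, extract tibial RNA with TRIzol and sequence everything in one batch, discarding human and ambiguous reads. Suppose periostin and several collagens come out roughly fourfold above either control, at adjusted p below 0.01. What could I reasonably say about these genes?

My first thought is that periostin and collagens are wound-healing genes, and marrow ablation provokes vigorous bone formation. Could surgery explain the result? It would have to act about four times more strongly in the tumour group than in littermates given the same operation. Repair should also have largely subsided by day 33, and a similar rise over both controls implies that sham and untouched bones differ little for these genes. A reaction to foreign cells as such seems an unlikely main cause, since these hosts cannot mount normal rejection and debris from the inoculum should be long gone.

I also wonder about cell composition. Whole-tibia RNA averages over many cell types, so more fibroblasts or osteoblast-lineage cells, with less blood-forming marrow, could raise these transcripts without any change per cell. That could contribute substantially, but it still counts as a tumour-associated host change.

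I would therefore shortlist them. Provided the radiographs and human read fractions confirm tumour take, you can say that these mouse transcripts are roughly fourfold enriched in MDA-MB231-bearing tibiae at day 33, beyond the effect of surgery, consistent with a matrix-producing stromal response. Which cells make them, and whether they help the tumour grow, are follow-up questions.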